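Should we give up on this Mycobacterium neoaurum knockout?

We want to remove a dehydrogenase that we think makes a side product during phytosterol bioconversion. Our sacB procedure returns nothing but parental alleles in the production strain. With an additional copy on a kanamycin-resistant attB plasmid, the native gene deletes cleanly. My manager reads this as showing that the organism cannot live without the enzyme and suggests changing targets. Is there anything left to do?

Dropping the target now could cost you a perfectly viable production strain. Your screen asks mutants to form, hold their own against parental cells and withstand sucrose. They can fail at that and still grow in pure culture.

Go back to the complemented deletion, confirm its native locus, and try exchanging the attB plasmid for an empty one marked with hygromycin resistance. In parallel, use an equal mass of the hygromycin vector carrying the dehydrogenase gene, which shows whether exchange works in your host. Leave kanamycin out, use your intended medium and temperature, and allow extra incubation time. Patch for kanamycin sensitivity, since doubly resistant clones probably still have the gene. Verify candidates by PCR and Southern blot, then compare true exchanges per microgram.

Roughly equal yields mean that you have your knockout. Passage it without antibiotic, screen for vector loss, measure growth and conversion, and complement any change. If only the control exchanges, your manager's reading is well supported. Sequence very rare nulls for suppressors, and use regulated depletion if neither plasmid exchanges.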